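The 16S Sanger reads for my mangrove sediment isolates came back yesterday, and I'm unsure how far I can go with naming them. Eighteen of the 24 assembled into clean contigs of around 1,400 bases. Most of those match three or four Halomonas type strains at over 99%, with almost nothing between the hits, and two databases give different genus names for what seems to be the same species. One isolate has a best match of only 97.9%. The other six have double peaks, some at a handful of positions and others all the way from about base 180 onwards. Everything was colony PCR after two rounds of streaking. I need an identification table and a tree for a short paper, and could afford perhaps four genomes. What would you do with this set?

I'd report the eighteen clean sequences at genus level, since 16S rarely separates close Halomonas species. Tabulate accession, length, closest type strains and percentage identity from EzBioCloud. The conflicting names probably reflect the recent splitting of Halomonas into genera such as Vreelandella, so follow LPSN, give your access date and include synonyms.

A handful of double peaks usually means differing 16S copies within one genome, so use ambiguity codes there. A clean trace turning mixed at base 180 suggests an indel between copies, although two related strains could do the same. Restreak those isolates and resequence two colonies each. If the pattern persists, clone the amplicon or report the clean portion as partial.

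Check the 97.9% isolate's chromatograms, then give it the first genome, as it falls below the 98.7% guideline for a possible new species. Spend the other three on representatives of your main clusters. Compare them with type strains using TYGS and ANI, with species boundaries around 70% digital DNA hybridisation and 95 to 96% ANI.

For the tree, align the clean sequences, nearest type strains and an outgroup in MAFFT, trim the ends, and run IQ-TREE with 1,000 bootstraps. Build it before choosing genomes, so you avoid paying for near duplicates.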